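How far would you trust a label away from the place where it was validated?

Physiologists use a mouse line called G42 to find rapidly firing inhibitory neurons in the neocortex. Move to the olfactory cortex, and the glowing cells are a different population, slower and much easier to excite. The glow gives no hint of the change.

Pain researchers use the marker CX3CR1 to destroy microglia, the central nervous system's immune cells. Macrophages beside sensory neurons carry it too and die with them, so microglia risk getting credit for both. Each label covers more than its users intend, which brings me to your plan.

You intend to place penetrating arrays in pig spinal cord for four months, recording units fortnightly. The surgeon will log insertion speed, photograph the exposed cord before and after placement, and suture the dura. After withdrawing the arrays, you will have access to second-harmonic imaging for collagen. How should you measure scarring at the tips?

If collagen alone defines scar, any other collagenous tissue joins the total, just as those macrophages join the microglia. On cortical arrays, ordinary pia can peel away at removal and finish up over the tips. The cord has pia too, so I suspect that you could overestimate scarring, although its tougher membrane may behave differently.

The pain researchers can wait for their macrophages to return. You will need a second identifier, and the vessels offer one, so don't mask them. Image the entire array before cleaning, trace the vessels facing the tips, and flip the tracing onto the photograph of the untouched cord. Original pia should match at the implant position and fit worse when shifted. Where it matches, large units in late recordings would support penetration followed by displacement; poor ones would leave penetration uncertain. Keep matched tissue out of your scar score, and if no vessels show, report collagen-rich adherent tissue of undetermined origin.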